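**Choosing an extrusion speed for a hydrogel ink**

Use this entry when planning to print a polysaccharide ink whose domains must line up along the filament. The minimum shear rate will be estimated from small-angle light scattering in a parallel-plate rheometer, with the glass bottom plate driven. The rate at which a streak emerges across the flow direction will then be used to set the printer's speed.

The glass moves through the beam, so instrument streaks can emerge mid-run and imitate alignment.

1. Record a complete sample-free rotation at the run's optical settings, because a stationary blank can miss them.
2. If streaks show, try cleaning or a clear plate position. Repeat the rotation and one ink run to see whether that helped.
3. Treat masking as an option for other features only, since here it would erase the onset signal.
4. Set the printer's speed only from a reproducible onset measured where the blanks are clear.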